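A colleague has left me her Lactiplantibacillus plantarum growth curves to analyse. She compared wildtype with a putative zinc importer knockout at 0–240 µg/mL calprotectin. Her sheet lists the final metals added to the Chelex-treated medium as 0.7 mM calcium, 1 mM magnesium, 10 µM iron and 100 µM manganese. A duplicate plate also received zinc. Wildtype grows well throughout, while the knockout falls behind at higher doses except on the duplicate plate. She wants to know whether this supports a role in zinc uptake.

Calprotectin can mask a zinc defect when it also exhausts manganese and drags wildtype down. Could that apply here? Her top dose binds 240/24, or 10 µM, against 100 µM supplied, and wildtype is healthy. Manganese is plainly sufficient, so I'll analyse the plates as they stand.

I'll normalize each strain to its own calprotectin-free wells and compare the dose responses as usual. The pattern supports a role in zinc uptake. Since this assay gives mixed results between labs, I'll suggest she check the assignment by complementation.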